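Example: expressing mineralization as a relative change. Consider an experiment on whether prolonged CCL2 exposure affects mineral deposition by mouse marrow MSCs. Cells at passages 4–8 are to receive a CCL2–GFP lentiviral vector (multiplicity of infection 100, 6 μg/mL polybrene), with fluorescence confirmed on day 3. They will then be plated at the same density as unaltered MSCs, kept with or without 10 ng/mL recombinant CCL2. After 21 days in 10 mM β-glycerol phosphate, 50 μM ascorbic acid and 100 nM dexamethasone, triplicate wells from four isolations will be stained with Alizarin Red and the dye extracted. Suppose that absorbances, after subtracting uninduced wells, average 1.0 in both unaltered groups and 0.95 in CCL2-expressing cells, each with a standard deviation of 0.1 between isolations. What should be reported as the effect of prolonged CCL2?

Alizarin Red binds deposited calcium, so the extracted dye, less the uninduced background, tracks the mineral formed during induction. Relative change is the treated value minus the control value, divided by the control value. Recombinant CCL2 gives (1.0 − 1.0)/1.0, or 0%, and CCL2 expression gives (0.95 − 1.0)/1.0, or −5%. That difference is only half the standard deviation between isolations.

Could the heavy viral dose and polybrene have altered differentiation and hidden an effect of CCL2? They would have to push mineralization the opposite way by almost the same amount. Moreover, the cells given recombinant CCL2 met neither virus nor polybrene, and they also showed no change. Transduction might contribute to the 5% dip, but that dip is too small to need explaining.

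Report that prolonged CCL2 had no appreciable effect on mineral deposition over 21 days: 0% change with 10 ng/mL recombinant protein and −5% with lentiviral expression, against a standard deviation of about 10% across four isolations.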